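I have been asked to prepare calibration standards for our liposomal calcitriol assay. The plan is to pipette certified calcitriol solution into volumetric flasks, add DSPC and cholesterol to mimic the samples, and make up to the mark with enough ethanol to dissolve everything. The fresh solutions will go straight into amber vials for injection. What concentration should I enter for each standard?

Seeing DSPC beside calcitriol makes me pause. Film-loaded liposomes of DSPC, cholesterol and DSPG or DPTAP hold only about 2% of the drug once extruded and dialysed. If I were making those, I would change to DOPC and dose from an assay.

My standards, though, are simply solutions. They never meet an extruder or a dialysis membrane, so everything I pipette stays in the flask. I will keep the DSPC and enter each concentration as the certified concentration times the volume pipetted, divided by the flask volume.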